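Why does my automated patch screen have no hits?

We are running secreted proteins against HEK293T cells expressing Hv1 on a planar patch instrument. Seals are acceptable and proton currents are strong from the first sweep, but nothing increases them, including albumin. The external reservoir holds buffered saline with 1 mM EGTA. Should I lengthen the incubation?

Take the EGTA out of the external solution first. It shifts Hv1 opening about 40 mV negative in these cells, whatever the instrument, and can use up the response you are screening for. Run pH-matched wells with buffer, albumin, EGTA and albumin plus EGTA to gauge the masking, then rescreen without chelator. Keep hits that vanish in EGTA, since either zinc removal or saturated gating could explain that. Sort them out using the weak zinc-binding mutant H140A, S3–S4 loop mutants and an association assay such as FRET.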